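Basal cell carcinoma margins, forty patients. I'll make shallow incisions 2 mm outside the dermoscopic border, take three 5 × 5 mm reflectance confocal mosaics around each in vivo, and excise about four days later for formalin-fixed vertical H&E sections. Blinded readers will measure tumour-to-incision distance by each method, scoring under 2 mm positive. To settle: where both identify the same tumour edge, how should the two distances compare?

Confocal imaging measures living skin under its natural tension. Histology measures it after elastic recoil on excision, followed by fixation, dehydration and embedding. Together these shorten lateral distances by roughly 10–20%, varying with site and age. The incision marks the same place for both methods, but the skin between it and the tumour contracts. Tumour growth over four days is negligible.

For the same tumour edge, the H&E distance should therefore usually be shorter, at roughly 0.8–0.9 times the confocal distance.

Is that enough to change the scoring? It would matter little if most distances were far from the cutoff, but the incisions are placed at 2 mm and the cutoff is also 2 mm. A true clearance of 2.1 mm would become about 1.7–1.9 mm, scoring negative by confocal and positive by histology. Clearances up to roughly 2.2–2.5 mm could flip this way, making confocal appear to miss tumour that it located correctly. Blinding will not remove this bias.

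Record paired continuous distances and plot their differences before classifying margins. Estimate each specimen's shrinkage from an independent span, such as the distance between opposing incisions measured in vivo and on the section, and convert the histological distances to the in vivo scale before applying the cutoff. Report raw and corrected agreement, and separately record tumour at or beyond the incision, which shrinkage does not alter.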